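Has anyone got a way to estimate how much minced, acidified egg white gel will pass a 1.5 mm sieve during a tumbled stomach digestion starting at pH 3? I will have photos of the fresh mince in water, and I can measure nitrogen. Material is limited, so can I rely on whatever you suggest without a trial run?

Photos of diluted fresh mince can overpredict passage. Fine-looking pH 3 whey gel leaves about a fifth of its nitrogen behind after 30 to 90 minutes of tumbling. Egg white may or may not follow suit.

You can rely on direct measurement. Sieve duplicate digests, including early times, with equal small water rinses. Divide filtrate nitrogen, minus an enzyme-and-fluids blank, by fresh mince nitrogen. You cannot rely on photos, even of undisturbed digesta, until you have checked them against that fraction. Wherever they disagree, report the sieve value and your digestion method.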